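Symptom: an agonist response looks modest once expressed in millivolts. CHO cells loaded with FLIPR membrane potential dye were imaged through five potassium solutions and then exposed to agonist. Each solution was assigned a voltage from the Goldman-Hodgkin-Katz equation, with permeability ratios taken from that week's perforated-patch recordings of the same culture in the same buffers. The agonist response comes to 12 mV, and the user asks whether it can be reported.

Yes, report it. Goldman-Hodgkin-Katz calibrations understate responses when borrowed permeabilities exaggerate the Na⁺ and Cl⁻ contributions, shrinking the calculated voltage range. The warning sign is an apparent dye charge of magnitude 1 or more, against the usual 0.7 or so. Here the ratios were measured electrically in the very culture being imaged, so that source of error is absent. Keep the existing line of ln(F/F0) against voltage, where F/F0 is background-subtracted fluorescence relative to baseline. Divide the agonist's ln(F/F0) by its slope as usual, and present the answer as a change from rest.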